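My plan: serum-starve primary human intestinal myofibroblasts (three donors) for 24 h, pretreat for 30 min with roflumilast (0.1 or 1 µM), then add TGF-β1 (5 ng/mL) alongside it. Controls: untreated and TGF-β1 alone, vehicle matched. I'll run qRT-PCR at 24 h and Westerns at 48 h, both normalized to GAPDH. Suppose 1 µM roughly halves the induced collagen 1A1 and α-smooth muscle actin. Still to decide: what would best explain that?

Your readouts measure collagen 1A1 and α-smooth muscle actin relative to GAPDH in the cells still attached, so consider what could halve those ratios if roflumilast had no anti-fibrotic action. Toxicity is one candidate, particularly in starved cells. Simple cell loss, though, would remove GAPDH along with the markers and largely cancel out. You would need selective loss of activated cells or substantial sublethal injury, which should show as rounding, detachment or lower RNA and protein yields. Roflumilast at 1 µM is well above its nanomolar potency at PDE4 but below concentrations usually associated with toxicity, and your vehicle is matched, so this is unlikely.

The denominator could also move, since TGF-β1 promotes glycolysis and can raise GAPDH. To create your result alone, however, roflumilast would have to double GAPDH relative to TGF-β1 treatment, in both RNA and protein. That is improbable and would be visible in raw Cq values and equally loaded lanes. If the drug instead reversed a rise in GAPDH, normalisation would hide some of its effect. With no real drug action, you should see ratios much like those with TGF-β1 alone.

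The best explanation is therefore that PDE4 inhibition dampens TGF-β1-driven myofibroblast activation. Slower cAMP breakdown increases signalling through PKA and possibly Epac, which opposes Smad-dependent transcription and the RhoA-dependent contractile programme. Lower transcripts at 24 hours followed by lower protein at 48 hours would fit reduced synthesis, and a partial effect is reasonable because the drug only preserves the cAMP the cells make. Since you pretreat, describe this as attenuated induction, without claiming reversal of established fibrosis. The cAMP route remains an inference that phospho-CREB measurement and PKA inhibition could test, and Smad2/3 phosphorylation need not fall for it to hold.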